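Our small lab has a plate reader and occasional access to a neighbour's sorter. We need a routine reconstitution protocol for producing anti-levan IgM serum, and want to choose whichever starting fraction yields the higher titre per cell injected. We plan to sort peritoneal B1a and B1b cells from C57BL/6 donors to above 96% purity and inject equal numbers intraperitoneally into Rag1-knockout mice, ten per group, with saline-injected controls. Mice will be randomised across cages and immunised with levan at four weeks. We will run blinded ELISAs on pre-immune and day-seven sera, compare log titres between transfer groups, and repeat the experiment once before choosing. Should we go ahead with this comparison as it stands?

I need to know which sorted fraction gives more anti-levan IgM per cell injected, so I should judge each possible problem by whether it could make me choose the wrong one.

My first worry is that B1a and B1b cells may survive and expand differently over four weeks in an empty host. A higher titre could then reflect more cells rather than a stronger response from each. That would matter for a claim about intrinsic responsiveness, but engraftment is part of the yield I want. Counting recovered cells would not change my choice. Similarly, a few percent of contaminating cells could expand and contribute antibody, but routine sorts will carry similar contaminants, and I am choosing between the fractions as I can actually prepare them.

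B1 cells also secrete natural IgM without immunisation, and some may bind levan. The pre-immune sera will show how much was already there, while the day-seven titre measures the product I would collect. Rag1-knockout hosts make no antibody of their own, so the saline group gives me the assay background. The lack of T cells is no obstacle for a T-independent polysaccharide, and day seven is a sensible time for its IgM response. One fraction might peak a little later, but I am comparing them on the schedule I intend to use.

That leaves noise and bias. If I guess a standard deviation of 0.3 in log10 titre, ten mice per group gives a standard error on the difference of about 0.13, enough to detect roughly a 2.5-fold gap in one experiment. The repeat improves on that and guards against an unrepresentative sort. If the fractions are too close to separate, choosing the wrong one costs little. Randomisation across cages and blinded ELISAs cover the obvious systematic errors.

I see little risk that this design would lead me to a materially worse protocol, so I will go ahead with the comparison as it stands.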